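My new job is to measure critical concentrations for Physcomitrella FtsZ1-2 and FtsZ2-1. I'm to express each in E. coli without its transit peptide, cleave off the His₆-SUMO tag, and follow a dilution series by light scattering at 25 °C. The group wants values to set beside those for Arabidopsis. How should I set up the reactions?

Tag interference is the obvious worry, but the tags will be gone before I measure anything. What needs thought is my urge to copy a homologue's conditions for the sake of comparison. Kinship doesn't guarantee similar solubility, and whatever falls out of solution no longer counts toward the working concentration. In an Arabidopsis buffer I'd overestimate the available moss protein while aggregates added signal, and my threshold could describe precipitation.

Both moss isoforms do aggregate at neutral pH, and extra KCl precipitates them too. Nobody knows why, and stromal conditions wouldn't have led me to what works. I'll lyse at pH 9.5 and assay in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, titrated with KOH because sodium inhibits. The pH must be reported beside any comparison. I'll dilute from 7.5 µM to well below the expected threshold of about 2 µM, running every point with and without 5 mM GTP.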